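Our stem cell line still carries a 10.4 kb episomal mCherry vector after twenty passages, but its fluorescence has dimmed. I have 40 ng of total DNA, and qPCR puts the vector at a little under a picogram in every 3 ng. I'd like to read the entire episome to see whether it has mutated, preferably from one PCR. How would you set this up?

Order one pair of primers facing each other across about 130 bp of unique vector sequence, with no overlap between their sites, and use PrimeSTAR GXL. The little amplicon won't crowd out everything else. You should also get a roughly 10.5 kb product, the whole episome plus the overlap, containing internal copies of both sites. Back-to-back outward primers amplify only slightly better and would mask mutations across about 50 bases.

Put 3 ng DNA in 10 µL with GXL buffer, 0.25 U enzyme, 200 µM dNTPs and each primer at 0.25 µM. Give it 30 seconds at 98°C, then 30 rounds of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C.

Excise and sequence the larger band. Assemble de novo, clip the terminal primers and collapse the overlap. Determine each binding site from reads reaching beyond that primer's 5′ end. Variant recovery there is expected but unproven, so recheck mixed positions with another pair. Integrated tandem copies would also give this band, so it cannot establish that the vector remains circular.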